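A bubble in a thick resin section can light up a gas detector like a radioactive grain, probably through electrical discharge. What struck me in reading this was that moving the section doesn't expose it, since the bubble moves too. A control is useless when the real object and its mimic respond alike.

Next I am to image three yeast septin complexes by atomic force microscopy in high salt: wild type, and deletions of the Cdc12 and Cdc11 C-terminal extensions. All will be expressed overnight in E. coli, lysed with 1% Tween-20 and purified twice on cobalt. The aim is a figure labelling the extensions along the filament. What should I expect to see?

I too would be naming spots, with a control that an attached mimic would pass. Deletion is my version of moving the section: bound lipid leaves with its binding domain, as the bubble travels with the resin. My arrows could end up pointing at lipid.

The analogy can't supply the pattern, but for these septins I should expect clusters about one rod length apart on wild type, lost without the Cdc12 extension and kept, though more closely spaced, without Cdc11's. They sometimes fuse, and are probably bacterial lipid that survives the purification, although that rests on imaging and deletions alone.

So I'll extract all three batches, plus buffer, with chloroform and methanol, and request mass spectrometry for E. coli phospholipids and residual Tween. Pending those results, fusing, deletion-sensitive features go into the legend as putative co-purified lipid clusters.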